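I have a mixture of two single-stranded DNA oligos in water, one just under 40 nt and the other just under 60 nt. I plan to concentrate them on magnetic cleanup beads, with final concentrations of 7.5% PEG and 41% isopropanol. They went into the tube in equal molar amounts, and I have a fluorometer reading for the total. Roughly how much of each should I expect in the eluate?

**Best answer:** Recovery figures come from binding an oligo alone, eluting it and dividing the eluted amount by the input. Each length needs its own figure, because binding to SPRI beads changes steeply across this range. A total reading hides which strand you lost.

Although 41% isopropanol sounds generous, expect about four-fifths of a 58-mer and only a tenth of a 37-mer. Your equal mixture could emerge at around seven to one.

At 7.5% PEG, half recovery takes roughly 39% isopropanol for 58 nt, 48% for 37 nt and 53% for 30 nt. To keep both strands, let the shorter decide, and use at least 51%.

For sample volume X and isopropanol percentage Q, the total volume is V = X/(0.625 − Q/100). Add 0.375V of bead suspension (20% PEG, 2.5 M NaCl) and QV/100 of pure isopropanol. For 50 µl at 51%, that means 163 µl and 222 µl, respectively.

These estimates rest on one bead formulation, so test each oligo at 48%, 51% and 54%, then check the mixture on a gel.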